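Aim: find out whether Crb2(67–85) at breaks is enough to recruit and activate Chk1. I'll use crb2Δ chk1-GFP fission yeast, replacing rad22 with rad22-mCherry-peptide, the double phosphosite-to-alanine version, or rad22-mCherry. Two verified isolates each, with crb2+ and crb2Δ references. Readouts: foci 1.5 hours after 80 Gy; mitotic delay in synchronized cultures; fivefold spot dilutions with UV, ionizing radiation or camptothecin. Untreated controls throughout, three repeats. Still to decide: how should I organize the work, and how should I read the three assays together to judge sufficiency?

A tethering experiment relies on the carrier reaching breaks and the peptide being phosphorylated there. Your system suits both needs: fission yeast spends most of its cycle in G2, when breaks are resected, and Rad22 loads onto the same RPA-coated DNA that recruits Rad3.

The fusion could impair Rad22 repair, but C-terminal fluorescent fusions are generally functional, and all three strains share the tag. The alanine version also controls for the extension. Only a substantial defect would hide rescue, and spotting the fusions in a crb2+ background would reveal one. A more relevant limit is that survival depends on repair as well as arrest, and the peptide won't replace Crb2's other functions. Incomplete rescue, or differences among the three agents, therefore wouldn't argue against Chk1 activation.

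I would verify comparable fusion levels and untreated growth and cell length first, then run the inexpensive spot assays. Next, score the fraction of Rad22-mCherry foci containing Chk1-GFP, which allows for differing numbers of repair foci. Finally, irradiate synchronized G2 cells and follow mitotic entry against each strain's own untreated culture. A chk1Δ derivative of the peptide strain and a blot for the Chk1 phosphorylation shift would tie any delay directly to Chk1.

Call the peptide sufficient if it restores both colocalized Chk1 foci and damage-induced mitotic delay, while the alanine and tag-only strains resemble crb2Δ. That is the outcome I think likeliest, with improved survival that may fall short of crb2+. Foci without delay would mean recruitment without effective activation, whereas foci and delay with poor survival would mean signalling is restored but resistance needs more. Chk1-dependent delay without visible foci would suggest transient recruitment. A positive result establishes sufficiency when tethered to Rad22, with the remaining checkpoint machinery intact.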